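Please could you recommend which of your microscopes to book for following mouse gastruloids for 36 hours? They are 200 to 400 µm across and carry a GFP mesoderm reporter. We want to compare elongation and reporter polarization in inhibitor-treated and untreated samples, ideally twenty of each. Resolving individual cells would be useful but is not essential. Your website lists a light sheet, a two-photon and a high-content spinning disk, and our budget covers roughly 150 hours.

Book the high-content spinning disk. Elongation and polarization are whole-gastruloid measurements, and it can follow all forty together.

- Use one gastruloid per well in an ultra-low-attachment, round-bottomed 96-well plate at 37°C with 5% CO2. Intermix inhibitor and vehicle wells, and fill the outer wells with PBS against evaporation.
- Take brightfield and gentle GFP stacks at 10x every 30 minutes, with 15 to 20 µm steps, leaving room for elongation.
- Keep some wells of both groups unimaged until the end to check for phototoxicity, which the inhibitor could worsen.

A six-hour pilot and three independent runs use 114 hours. The remaining 36 could cover a failed run or the light sheet, which is better for tracking cells in a few specimens. The two-photon is best kept for deep endpoint images.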